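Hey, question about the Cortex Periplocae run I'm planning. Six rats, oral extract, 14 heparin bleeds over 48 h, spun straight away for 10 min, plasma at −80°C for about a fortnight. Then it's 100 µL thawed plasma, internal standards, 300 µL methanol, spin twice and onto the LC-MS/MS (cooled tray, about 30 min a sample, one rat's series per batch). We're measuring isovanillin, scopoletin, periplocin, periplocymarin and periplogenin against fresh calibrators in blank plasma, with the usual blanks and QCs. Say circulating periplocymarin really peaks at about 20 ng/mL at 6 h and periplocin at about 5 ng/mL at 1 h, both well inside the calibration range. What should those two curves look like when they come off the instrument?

The main thing I'd consider is periplocin losing its terminal glucose after collection, since that produces periplocymarin and fresh calibrators wouldn't correct for it. That conversion is mainly a job for gut bacteria, though. Rat plasma is rich in esterases, but these don't cleave glycosides, and prompt spinning, −80°C storage and methanol precipitation leave little opportunity. Even complete conversion of 5 ng/mL would add only about 4 ng/mL of periplocymarin, mostly at early times, and I'd expect far less.

Periplocin could also fragment in the source and appear in the periplocymarin channel. The extra glucose makes it elute earlier, however, so a 30-minute method should separate them comfortably. Each rat's series takes about seven hours plus standards, which is undemanding for these compounds in cold methanolic extract, and your QCs should reveal drift.

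You should therefore see essentially the true curves. Periplocin will rise early to about 5 ng/mL at 1 h and then decline, probably dropping below quantification well before 48 h. Periplocymarin will climb more slowly to about 20 ng/mL around 6 h and tail off later, consistent with formation in the gut. Allow roughly 15% analytical error, with wider differences between rats.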